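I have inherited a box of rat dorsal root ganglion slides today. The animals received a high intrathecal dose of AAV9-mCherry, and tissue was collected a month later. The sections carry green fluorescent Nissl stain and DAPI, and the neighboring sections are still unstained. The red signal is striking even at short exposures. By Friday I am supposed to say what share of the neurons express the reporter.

I should outline on Nissl with mCherry hidden, then search unsaturated mCherry images for nucleated neurons I skipped. Heavy viral GFP expression can leave neurons without Nissl staining, so Nissl selection alone can drop positives. Whether mCherry does this in rats is uncertain, and my second pass will check. I will add any recovered positives to both numerator and denominator and report both percentages. I also need neighboring sections stained with hematoxylin and eosin and scored blind for satellite cell nodules replacing neurons. If there are lesions, my figure describes only survivors.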